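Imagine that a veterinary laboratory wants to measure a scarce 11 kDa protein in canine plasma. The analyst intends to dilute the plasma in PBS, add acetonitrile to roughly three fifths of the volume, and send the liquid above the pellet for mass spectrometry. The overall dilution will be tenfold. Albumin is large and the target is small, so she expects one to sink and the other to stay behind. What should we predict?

Start with water as the diluent, and make PBS earn its place in a direct comparison. We can expect plenty of albumin to precipitate, but small size alone does not guarantee that the target will stay behind.

Here is what we know from human serum diluted twentyfold. With water, 60–65% acetonitrile removes most abundant protein while small, scarce markers, taken together, mostly remain in solution. With PBS, or 50 mM phosphate at pH 7.5, those markers come out at lower solvent levels and the separation is gone. Added salt is one candidate explanation, although these buffers also change the kinds of ions and control the pH. For dog plasma at tenfold dilution, this is a risk to test: she could get a beautifully clear extract with little target in it.

How would you test it? First, add a known amount of intact target to the plasma. Next, set up three tubes at her working dilution, each with 20 µL plasma. Give one 60 µL water, another 60 µL PBS and the third 60 µL of 140 mM NaCl. It is worth adding a fourth that copies the human serum recipe, with 10 µL sample and 70 µL water. Put 120 µL acetonitrile into every tube. Wait an hour at 20 °C and centrifuge at 12,000 × g for ten minutes. Finally, dry the liquids and pellets separately, dissolve them in the same buffer, and measure target and albumin in each.

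Now read the pattern. Loss with sodium chloride but not water implicates salt. Loss confined to PBS implicates its ingredients or pH. Loss everywhere sends you to a series from 45% to 70% acetonitrile in water.

She should adopt the condition that retains target and clears albumin, choosing PBS only if it does both as well as water.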